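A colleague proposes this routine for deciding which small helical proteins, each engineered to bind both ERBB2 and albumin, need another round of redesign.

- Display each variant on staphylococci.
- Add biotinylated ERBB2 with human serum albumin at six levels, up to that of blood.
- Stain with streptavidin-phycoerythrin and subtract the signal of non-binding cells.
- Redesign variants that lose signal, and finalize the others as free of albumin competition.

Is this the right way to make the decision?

The last step could finalize variants that still need work. Near-physiological albumin can lift the signal of ERBB2 binders in this assay, so a partial loss to competition may be hidden within a level or rising curve. The subtraction won't help, because the lift requires target binding and non-binding cells remain at background.

Please add one strain displaying an unrelated ERBB2 binder with no albumin binding. Carry it through all six levels, spanning 0 to 600 µM and including 300 µM, at one ERBB2 concentration.

Inspect both controls before judging variants. An increase in this reference alone marks a moving baseline. An increase in the non-binder too points to nonspecific staining, while a declining reference points to trouble with the target or detection.

Send variants that decline against a steady or climbing reference for redesign. Label those that climb with it "binding retained" instead of "free of competition." Treat a level curve against a climbing reference as unresolved, since binders need not gain equally. Take both of these groups to an independent competition measurement before finalizing any design.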